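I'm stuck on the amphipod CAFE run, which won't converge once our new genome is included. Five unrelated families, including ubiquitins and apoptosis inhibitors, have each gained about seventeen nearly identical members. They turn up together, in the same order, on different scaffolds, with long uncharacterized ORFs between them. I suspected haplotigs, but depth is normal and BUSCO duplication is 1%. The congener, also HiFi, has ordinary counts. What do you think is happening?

My best bet is about seventeen copies of a large endogenous DNA virus, perhaps a nimavirus. These can carry ubiquitins and intron-containing apoptosis inhibitors among long ORFs, so one element's spread looks like five huge expansions, which CAFE struggles to fit.

Search the intervening ORFs against viral proteins with BLASTp and HHpred, looking for DNA polymerase, per os infectivity factors and virion proteins. Then align the blocks to find their ends, and confirm integration with HiFi reads spanning into host sequence. Map their consensus back to the assembly and divide total nonoverlapping matched length by consensus length. Expect about seventeen, and check that each extra gene lies inside a copy. Without viral hallmarks, consider a giant transposon or segmental duplication.

For a virus or transposon, keep the sequence but exclude its genes, screen the other species likewise, and rebuild the counts before rerunning. For a host duplication, analyse those five families separately and report one amplified block.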